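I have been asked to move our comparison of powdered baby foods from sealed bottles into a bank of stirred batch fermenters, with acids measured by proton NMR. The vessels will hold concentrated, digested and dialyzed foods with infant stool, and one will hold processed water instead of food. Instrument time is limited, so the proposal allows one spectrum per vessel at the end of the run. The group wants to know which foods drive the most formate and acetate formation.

Each concentration I get from a final spectrum will be built from three things: the acid at the start, the acid formed and the acid consumed. NMR sees only the balance, and stirring does nothing to separate the parts. Cultures of these digests often begin at different levels despite dialysis, so subtracting the water vessel would leave the starting gaps mixed into my results.

I could even get the direction wrong. With oat flour, formate can begin high and decline while acetate climbs. A culture that was losing formate could still finish above water, and I would have called it a producer.

I need two spectra per vessel, then, with the first sample pulled right at inoculation, spun cold and frozen until there is instrument time. I'll try final minus initial concentration for each acid, and then take off the water vessel's corresponding change. That gives net change, which I'll tabulate with the initial readings. I'm going to request the extra spectra, and run fewer foods at once if I can't get them.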